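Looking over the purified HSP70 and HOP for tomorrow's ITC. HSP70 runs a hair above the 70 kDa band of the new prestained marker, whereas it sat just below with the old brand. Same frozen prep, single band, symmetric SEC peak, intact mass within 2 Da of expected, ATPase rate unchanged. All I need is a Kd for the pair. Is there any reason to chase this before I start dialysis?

No, go ahead and dialyse. Prestained markers carry dyes that alter their migration, so apparent sizes differ between brands, and your intact mass, SEC and ATPase data already establish that the protein is fine.

For the ITC itself:

1. Dialyse both proteins in the same beaker, for example against 20 mM HEPES pH 7.5, 100 to 150 mM KCl, 5 mM magnesium chloride and 0.5 mM TCEP. Keep the dialysate for dilutions and controls.
2. Choose the nucleotide state and match any ADP in cell and syringe. Avoid ATP, since hydrolysis produces heat.
3. Spin both samples and measure concentrations after dialysis. For a Kd in the low micromolar range, start with 20 to 30 µM HSP70 in the cell and 200 to 300 µM HOP in the syringe at 25 °C.
4. Run HOP into buffer to measure the dilution heat.

Save enough for a second titration. If the heats are small, repeating at 15 °C may give a better signal.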